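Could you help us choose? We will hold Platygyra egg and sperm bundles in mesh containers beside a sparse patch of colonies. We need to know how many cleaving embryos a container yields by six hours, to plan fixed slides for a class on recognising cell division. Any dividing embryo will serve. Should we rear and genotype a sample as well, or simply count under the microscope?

Your count lumps together everything that produces the same visible result. That misleads when the sum is credited to just one contributor. Titrating beads loaded with quantum dots, for instance, overstates their usable attachment sites, probably because it also counts groups on the dots' coating.

The equivalent in corals is calling every embryo outcrossed, when a low yield can come entirely from the parent's own sperm, even with negative sealed controls. That may well happen in your containers.

But you are asking how many dividing embryos you will have, and a selfed one goes on a slide like any other. No paternity result could change that number. Simply count at six hours, and record the result as cleaving embryos per container.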